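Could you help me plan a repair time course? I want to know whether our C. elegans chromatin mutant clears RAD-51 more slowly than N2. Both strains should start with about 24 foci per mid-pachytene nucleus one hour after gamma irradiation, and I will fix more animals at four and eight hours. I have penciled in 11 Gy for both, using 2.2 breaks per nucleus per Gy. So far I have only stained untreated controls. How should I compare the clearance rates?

Reset your starting dose from focus counts first, because 11 Gy will probably give N2 only half the load you want. Wild-type nuclei gain about 0.7 foci per Gy at one hour, a third of what your break yield predicts. Expect around 12 foci at 10 Gy and 25 at 30 Gy, background included.

1. Estimate the dose as (target foci − 5) / 0.7, which is about 27 Gy for you. This relation comes from a single laboratory and applies to roughly 10 to 30 Gy. Other groups have had mixed results, so test it on your setup.

2. Pilot both strains at 0, 10, 20, 30 and 45 Gy. Several chromatin mutants show more foci at a given dose, and a higher starting load could look like slow clearance. Irradiate 22 to 24 hours after L4, fix an hour later, and score six or more gonads per strain and dose across two biological replicates.

3. Keep to mid-pachytene and reject intensely stained apoptotic nuclei. Late pachytene nuclei show fewer foci at the same dose, so mixing stages could mimic repair.

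4. Collect stacks at 0.2 micrometer spacing, deconvolve, and count in three dimensions. Convert tracks to counts by dividing their length by the mean single-focus diameter.

5. Read each strain's dose off its own curve and verify it in a fresh batch.

6. Check that the intermediates are normally placed by dividing traced axes into thirds. Wild type normally has about 80% in the outer thirds, whereas uniform placement gives 67%. The bias survives 30 Gy but is essentially lost at 60 Gy, so aim for no more than 30.

7. Run the time course with untreated controls at each time. Subtract their counts and compare the fraction of the one-hour induced load remaining, noting any dose difference between strains.

Describe the outcome as focus clearance, since the relationship between foci and actual breaks is unresolved.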